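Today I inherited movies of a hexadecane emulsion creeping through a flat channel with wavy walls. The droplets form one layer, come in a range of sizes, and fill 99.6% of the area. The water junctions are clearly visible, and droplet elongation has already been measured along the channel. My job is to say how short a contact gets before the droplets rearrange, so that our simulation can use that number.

My instinct says the flat part should shrink to nothing, since the flow is so slow. But individual contacts can collapse quickly with about a junction width left, even without adhesion. Assuming zero could make our simulation yield late.

I'll start from one junction width, then track many contacts and use the junction center separation at the onset of collapse as the cutoff. That starting guess rests on little evidence, so I'll vary frame rate and flow speed, and check that simulated and filmed droplets yield at the same elongation.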